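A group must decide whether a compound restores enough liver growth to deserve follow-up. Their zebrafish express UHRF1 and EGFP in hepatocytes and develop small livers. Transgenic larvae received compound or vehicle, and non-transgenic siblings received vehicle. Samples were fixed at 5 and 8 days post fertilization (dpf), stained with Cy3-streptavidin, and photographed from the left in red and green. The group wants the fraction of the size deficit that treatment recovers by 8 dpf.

Let S, V and T be the mean projected left-lobe areas of siblings, vehicle transgenics and treated transgenics. The recovered fraction is

R = (T − V) / (S − V).

A red outline encloses only tissue with enough endogenous biotin to detect. It therefore measures the true area multiplied by a visible fraction, f. With fully stained siblings, red tracing gives

R(red) = (fT × T − fV × V) / (S − fV × V).

The fractions do not cancel. UHRF1-overexpressing livers lose staining between 5 and 7 dpf, probably because hepatocyte functions decline. As fV approaches zero, R(red) approaches fT × T / S. A compound that merely preserved staining would then appear to restore growth, while one that restored growth without staining would appear useless. T and V need a label that persists, on a scale comparable with S.

1. Confirm that EGFP survived processing, or stain with anti-GFP. Look for green liver lacking red. Normal siblings from the same batch argue against a failed stain.
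2. At 5 dpf, when both signals are present, outline the same transgenic lobes independently in each channel, leaving out gut and yolk.
3. Because the error is multiplicative, calculate d = ln(EGFP area / Cy3 area) per larva. Exponentiate mean d and its confidence limits to obtain the ratio between labels and its interval.
4. Require that interval to lie close to one relative to the deficit, with no dependence of d on size. Otherwise, turn to sections or an independent reporter in all groups.
5. Given agreement, take both T and V from EGFP, take S from Cy3, and calculate R.
6. State the labels used, and report retention of staining as its own outcome.

This substitution has support from only one model and assumes that agreement lasts to 8 dpf. Check several older livers anatomically for tissue that no longer expresses EGFP.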